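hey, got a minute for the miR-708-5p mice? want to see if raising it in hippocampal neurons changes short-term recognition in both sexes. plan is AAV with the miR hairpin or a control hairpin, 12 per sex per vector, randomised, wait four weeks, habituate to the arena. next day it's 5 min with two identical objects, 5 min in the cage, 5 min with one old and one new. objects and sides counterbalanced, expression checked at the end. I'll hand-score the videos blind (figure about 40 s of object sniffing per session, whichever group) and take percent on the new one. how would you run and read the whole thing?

The obvious reading is that controls will favour the new object, at roughly 60 to 70%, and that a drop towards 50% in the miR mice means poorer short-term recognition.

That could be undone if the treated mice barely investigated the objects, since they'd learn little in the first session and give you a noisy percentage in the second. But you're expecting about 40 s per session in both groups. That's comfortably above the usual minimum of around 20 s, and it gives them equal opportunity to learn and to choose, so low engagement wouldn't explain a difference here.

I'd run it as planned. Keep the lighting dim and constant, clean the arena and objects between sessions, use a fresh copy of the familiar object at test, and balance vectors across the day. Count nose-directed investigation within about 2 cm, leave out sitting on the objects, and fix your exclusion rules for sniffing time and failed expression before unblinding.

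Analyse percent novel with a vector-by-sex ANOVA, one value per mouse, and report each group's confidence interval against 50% alongside total sniffing time. The vector comparison is your main test. Twelve per group will only pick up a fairly large sex difference, and claiming one needs the interaction.

So the obvious reading holds. If controls prefer the new object and the miR mice do so significantly less, raising miR-708-5p has impaired recognition at a five-minute delay.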